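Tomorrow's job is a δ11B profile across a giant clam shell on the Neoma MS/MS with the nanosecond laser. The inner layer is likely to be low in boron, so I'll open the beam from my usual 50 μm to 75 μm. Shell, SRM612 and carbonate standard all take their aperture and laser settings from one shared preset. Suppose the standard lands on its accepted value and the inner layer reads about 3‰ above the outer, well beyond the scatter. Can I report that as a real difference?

A wider beam followed by a heavier ratio makes me stop and recall when that goes wrong. On this kind of instrument and laser, carbonate δ11B climbs when the sample beam is larger than the beam on the bracketing glass. It's the reverse of the drop that Neptunes give and a plasma-loading model predicts. So what matters is whether my glass stays behind at 50 μm.

It doesn't. Changing the shared preset takes the glass, the standard and both shell layers to 75 μm together, at one fluence and repetition rate. That is the proper way to gain signal, and it sits inside the 50 to 80 μm range where I can expect accurate means. Whatever causes the climb, the mismatch that brings it on is absent, and a carbonate standard on its accepted value would confirm the calibration.

I have no beam correction to make and no reason to repeat the profile with smaller spots. I'll bracket as usual and report such a contrast as a real difference between the layers, with its ordinary uncertainty.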